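A test that can be passed with a fraction of normal activity gives weakened and intact systems the same score.

Bacterial plasmids rely on partition proteins to reach both daughter cells. Enfeebled variants can maintain a plasmid almost normally when encoded beside the DNA site they act on, yet fail badly when supplied from another plasmid. Why the layouts differ is unknown.

A protein's association with membrane rafts is judged by its resistance to detergent. In the cold, even loosely associated protein resists, and at 37°C even firmly associated protein dissolves. An intermediate temperature, around 20°C, can separate them.

No common mechanism is implied, but in each case the choice of conditions decides whether a defect shows.

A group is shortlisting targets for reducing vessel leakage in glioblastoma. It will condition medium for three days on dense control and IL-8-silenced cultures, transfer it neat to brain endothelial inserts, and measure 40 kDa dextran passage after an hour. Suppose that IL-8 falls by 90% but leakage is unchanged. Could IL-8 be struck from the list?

That decision would rest on a single, undemanding condition, in which much activity can vanish before the output moves. Neat medium corresponds to the forgiving plasmid layout or the cold extraction, and silencing to the weakened protein. Leftover IL-8, together with factors such as VEGF, probably keeps leakage at its ceiling. The group could conclude only that this knockdown has no detectable effect at full strength, and might otherwise discard a real contributor.

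The condition to adjust here is dose, because potent tumour medium can conceal even an efficient knockdown. Dilute control medium from 1:5 to 1:100, or further, and find where leakage sits just below its plateau. As with warm detergent, going too far erases the difference again. Compare both media at that one dilution, trying 1:20 first. Report any reduction as a contribution at that dose, alongside the undiluted result.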